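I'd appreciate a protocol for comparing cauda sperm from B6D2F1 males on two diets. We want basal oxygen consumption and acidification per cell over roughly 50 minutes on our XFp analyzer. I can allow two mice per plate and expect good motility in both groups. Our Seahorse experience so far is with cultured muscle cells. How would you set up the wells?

The customary move is to glue sperm down like a monolayer, which adds a step you don't need. Dense suspensions give steady rates, and their oxygen recovers fully between readings.

1. Dispense 80 µl of sperm at 100 × 10⁶/ml into six wells, giving 8 × 10⁶ each. Keep two blanks.
2. Spin at 1,300 × g for one minute in each orientation and remove the supernatant.
3. Give every well 200 µl of modified Tyrode's medium (pH 7.4, 37°C, with NaCl replacing HEPES and bicarbonate) and resuspend the cells.
4. Equilibrate for 12 minutes, then cycle through two minutes of mixing, one of waiting and three of measuring. Average cycles three to six.
5. Examine the wells for settled sperm, and only then mix and count 10 µl.
6. Divide each rate by (sperm per µl × 2 µl), the estimated number in the measuring chamber.

That estimate assumes even dispersion, which steady rates cannot prove. Groups that settle differently could show a false diet effect.

Start with a pilot of eight untreated cycles, followed by 1 µM each of rotenone and antimycin A. Given full oxygen recovery throughout, flat rates from cycle three and reduced respiration after inhibition, leave your plates uncoated.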